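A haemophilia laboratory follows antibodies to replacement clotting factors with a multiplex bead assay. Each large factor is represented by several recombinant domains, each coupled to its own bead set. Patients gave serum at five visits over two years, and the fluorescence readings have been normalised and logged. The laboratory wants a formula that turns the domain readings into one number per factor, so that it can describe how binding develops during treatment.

First establish whether the domains move together. Correlate each pair across visits within each patient, average over pairs and patients, and plot the domains separately, especially if agreement is no better than among unreactive beads.

The reason follows from how readings arise. Each bead reports its own antibody population, until that response plateaus or the assay saturates. Let one of k domains sit at a constant log signal C, while the others start at b and rise by d, staying below C.

The maximum is C both before and after, so its change is zero. The winning domain never switches, so checking for switches reveals nothing.

The mean goes from [C + (k−1)b]/k to [C + (k−1)(b+d)]/k, a change of d(k−1)/k. Because C cancels, the bright domain can stay in.

If your plots show this pattern, use (x₁ + … + xₖ)/k, averaging the same domains' log signals at every visit. If just one unsaturated domain responds, averaging shrinks its rise to d/k, and the maximum remains reasonable. This is arithmetic, and only your plots can show which case applies.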